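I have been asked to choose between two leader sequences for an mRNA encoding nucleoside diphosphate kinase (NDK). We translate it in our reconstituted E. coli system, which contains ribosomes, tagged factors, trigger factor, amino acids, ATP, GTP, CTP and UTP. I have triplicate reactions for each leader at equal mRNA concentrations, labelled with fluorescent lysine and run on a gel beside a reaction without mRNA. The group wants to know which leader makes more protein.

Does this mixture need special cleaning? Host NDK carried in with trigger factor and other components matters when CTP must come from CDP through newly translated enzyme. In that case I would drop the chaperone and repurify the rest. But our mixture already contains CTP, so nothing waits on the new enzyme, and cleaning could cost me yield. I will use the system as it is, subtract the lane without mRNA, compare the labelled NDK bands across replicates, and choose the leader that consistently gives more.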